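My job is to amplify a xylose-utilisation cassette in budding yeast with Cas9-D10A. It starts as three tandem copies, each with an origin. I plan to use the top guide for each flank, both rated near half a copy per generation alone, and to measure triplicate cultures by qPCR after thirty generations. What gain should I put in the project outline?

I am tempted to add the rates and write thirty copies. But that assumes two hard pushes will combine without getting in each other's way, and formation processes often peak before the drive does. Certain peptide fibres are like this: forcing them to assemble into a gel can make them polymerise less well under light, probably because the reaction needs a particular packing.

My nicks supply the drive, while the product depends on how cells repair them. Two strong nicks can be less than additive and sometimes fail outright, possibly because both ends break together. Thirty is probably an overestimate, and I can't derive a trustworthy replacement.

What works better, on admittedly few examples, is a strong nick opposite a moderate or weak one. I'll keep one top guide and look for a partner giving about 0.2 copies per generation in this construct. I'll also include a feeble one, since doing little alone doesn't make it a poor partner. Singles, pairs and a no-guide control will each get three cultures for three days, and my forecast will come from the fastest pair.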